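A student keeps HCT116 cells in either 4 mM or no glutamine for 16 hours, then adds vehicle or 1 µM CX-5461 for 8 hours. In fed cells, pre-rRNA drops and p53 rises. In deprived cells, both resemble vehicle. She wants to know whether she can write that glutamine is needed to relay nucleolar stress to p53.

**Do her data show a broken relay?**

They do not. Pre-rRNA never dropped, so she has no evidence of any stress to relay. A concentration that works in complete medium can be ineffective without glutamine. Failed translation is also a poor explanation, because synthesis of the MDM2 inhibitors uL5 and uL18 continues.

**What should she run next?**

She should repeat her schedule in both media with vehicle, 1, 3 and 10 µM, since about 10 µM can bring back both responses. She should blot p53 and assay the pre-rRNA 5′ external transcribed spacer by RT-qPCR, each relative to vehicle in the same medium. Her working dose is the lowest that moves both. Falling pre-rRNA with unchanged p53 would justify examining the relay.

**Would recovery at 10 µM prove nucleolar stress?**

It would not, because the drug also acts on topoisomerase II. She should verify reduced transcription by nascent RNA labelling, check γH2AX, see whether uL5/uL18 knockdown abolishes the p53 rise, and titrate BMH-21 for comparison.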